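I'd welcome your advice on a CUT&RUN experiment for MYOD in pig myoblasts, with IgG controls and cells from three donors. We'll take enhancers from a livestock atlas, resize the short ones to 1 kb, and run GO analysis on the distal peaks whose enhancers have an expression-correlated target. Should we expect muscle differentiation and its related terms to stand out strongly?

Your design lets a reference collection decide which measurements reach the statistics. Such a collection records what has been detected so far, and a blank entry often means only that nobody has sampled the right condition. Excluding the blanks throws out true cases along with false ones.

For you, the blanks are MYOD sites without a correlated gene in the atlas. The strongest muscle terms may survive, but I suspect that weaker ones will disappear, making MYOD's role seem narrower than it is. That loss of sensitivity is established for human peaks. I can't give you its size in pig.

Keep the atlas targets, and assign each remaining distal peak to the nearest transcription start site. In human analyses, links beat proximity alone only with that completion and more than one kind of link evidence, so add chromatin contacts if you can. Leave the enhancers their original size as well, since stretching them to 1 kb turns out to do harm far more often than good. Use a length-adjusted test, and compare both versions with a nearest-gene baseline on the same peaks. At FDR < 0.05, the completed map should recover more of MYOD's annotated processes without a matching rise in unrelated terms.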